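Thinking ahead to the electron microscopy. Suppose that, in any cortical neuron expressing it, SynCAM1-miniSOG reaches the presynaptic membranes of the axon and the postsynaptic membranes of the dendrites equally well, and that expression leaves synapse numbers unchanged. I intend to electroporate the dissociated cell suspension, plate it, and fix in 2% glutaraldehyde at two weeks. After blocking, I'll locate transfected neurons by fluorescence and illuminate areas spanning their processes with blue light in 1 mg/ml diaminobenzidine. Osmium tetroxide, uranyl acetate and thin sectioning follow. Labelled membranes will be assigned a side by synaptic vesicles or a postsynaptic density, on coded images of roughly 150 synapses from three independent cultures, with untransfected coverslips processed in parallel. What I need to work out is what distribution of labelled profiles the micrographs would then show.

The micrographs should show both presynaptic and postsynaptic labelling, usually on just one side of any given synapse. Transfected axons will give dark membranes on vesicle-filled boutons, and transfected dendrites will give dark membranes at postsynaptic densities opposite unlabelled boutons. Both sides will be labelled where two expressing neurons meet or one contacts itself. Untransfected coverslips should lack this deposit.

Could I miss the postsynaptic label because the receiving neurons are harder to transfect or find? That would require separate sending and receiving populations, or fields containing only axons. Here the cells are electroporated in suspension before any synapses form, and each expressing neuron then grows both an axon and dendrites. Finding one by fluorescence and illuminating across its processes therefore samples both its outputs and its inputs.

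The split need not be exactly even, since it depends on how much labelled axon and dendrite falls within each field. With equal targeting and roughly 150 synapses from three cultures, however, I expect plenty of examples of each.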